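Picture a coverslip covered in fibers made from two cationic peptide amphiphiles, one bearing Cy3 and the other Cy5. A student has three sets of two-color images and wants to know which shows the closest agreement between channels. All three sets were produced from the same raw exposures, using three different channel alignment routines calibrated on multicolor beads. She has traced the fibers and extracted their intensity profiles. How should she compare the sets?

Most of you would calculate a cross-correlation for every fiber and compare the averages, and here you would be right.

Think about when that reasoning gets us into trouble. If we compare different monomer pairs to judge their mixing, the fluorophores may disturb each pair differently. Then we have to image with the labels traded and rely on measurements of unlabeled material.

But look at where her three sets came from. They contain the very same fibers, recorded in the very same exposures. Whatever the dyes did during assembly is identical in all three, so any difference between sets comes from the processing. She has no reason to synthesize anything.

So she goes ahead. She centers each profile on its mean, multiplies the two channels point by point, and adds the products. She divides by the square root of the product of their sums of squares. Then she compares the routines fiber by fiber, with matching traces and smoothing, and reports which one gives the highest agreement.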